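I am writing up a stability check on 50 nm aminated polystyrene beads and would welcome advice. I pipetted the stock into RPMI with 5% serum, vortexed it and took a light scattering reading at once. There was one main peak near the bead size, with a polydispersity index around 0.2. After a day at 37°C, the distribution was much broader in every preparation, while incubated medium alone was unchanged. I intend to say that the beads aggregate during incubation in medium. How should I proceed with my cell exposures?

Your interpretation is sound. Attributing aggregation to conditions in the medium is risky when aminated beads have been sonicated in it, because that treatment can create clusters itself. Yours were simply pipetted and vortexed, and they started out well dispersed. The change developed during incubation, and the steady blank argues against the medium producing that signal alone.

Go ahead with your current preparation. Mix each suspension just before it goes onto the cells, and keep the interval between mixing and dosing consistent.

In the write-up, show the initial and final distributions with their blanks, and state the bead concentration, serum content and temperature. Describe the change as aggregation over time under those conditions, without assigning a molecular mechanism. Avoid converting peak areas directly into a percentage of beads aggregated, since larger objects scatter disproportionately.

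For the exposures, incubate a cell-free suspension alongside the plates and size it at each harvest. Treat the earliest readouts as responses to mostly single beads, and note that cells harvested after a day have also encountered clusters.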